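A drug-arrested Leishmania parasite can keep out a death stain and go on fluorescing, yet fail to divide after washout. I note that those signals require only an intact membrane and leftover protein. Why some lines recover and others don't is unknown.

My other reading concerns Bacillus spores with a plasmid encoding a fluorescent surface protein. Nearly all keep its resistance marker, but many are dark, possibly through uneven copy numbers. Glowing also requires expression, maturation and attachment. In both cases, passing an easy test gets mistaken for passing a harder one.

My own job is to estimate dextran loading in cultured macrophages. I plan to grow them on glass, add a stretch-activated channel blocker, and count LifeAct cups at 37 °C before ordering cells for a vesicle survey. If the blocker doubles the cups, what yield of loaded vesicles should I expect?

A cup is my unstained parasite or resistant spore, and a sealed vesicle is my regrowth or glow. Cups could double merely by lasting twice as long. Halving my order might then halve my harvest.

In intact Hydra, 50 µM gadolinium chloride makes cups much more numerous, with no detectable increase in filled macropinosomes after 20 minutes in dextran. Macrophages may differ, so I can only suspect the same gap. I'll assume the control yield and order accordingly. I'll pulse treated and untreated cells together in three independent preparations, wash, and count filled vesicles per cell. Only a gain there will shrink the order.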